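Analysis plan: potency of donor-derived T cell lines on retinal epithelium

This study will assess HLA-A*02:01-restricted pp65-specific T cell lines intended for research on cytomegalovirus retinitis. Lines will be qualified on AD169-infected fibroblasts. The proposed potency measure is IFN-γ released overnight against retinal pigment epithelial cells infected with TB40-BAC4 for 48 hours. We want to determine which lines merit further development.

Rationale. Qualification on AD169 will not validate this endpoint. In MRC-5 fibroblasts, pp65 NLV-specific clonal cells that respond to AD169 can yield only baseline IFN-γ when introduced 48 hours into TB40-BAC4 infection. Whether epithelium behaves similarly is unsettled. Findings also differ among laboratories, and engineered pp65-specific cells respond to TB40 during uninterrupted co-culture. We will therefore start from the fibroblast procedure and verify it in epithelium before scoring any line.

1. Targets. We will select epithelial cells carrying HLA-A*02:01 and HLA-C*07:02, without accepting HLA-C*07:01 as equivalent, and run MRC-5 in parallel. Both will receive 300 U/mL IFN-γ for 72 hours and be washed before infection. In fibroblasts, this strengthens the IE-1 control below without restoring pp65 recognition.
2. Reference wells. Each cell type will have uninfected and peptide-loaded wells. The AD169 reference will use MRC-5, because that strain enters epithelium poorly. An HLA-C*07:02-restricted IE-1 CRV clone will test whether TB40-BAC4-infected targets can be recognized.
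3. Preliminary comparison. Representative lines will be added at infection or 48 hours later, with the virus dose matched between arms. Supernatants will be assayed undiluted after 24 and 48 hours of co-culture. This comparison will determine the endpoint.
4. Calculation. Specific release will equal IFN-γ with infected targets minus IFN-γ with matched uninfected targets. A line that responds to peptide and AD169 but not TB40-BAC4 will be recorded as functional, with no detectable recognition under that condition.
5. Contingency. Should the controls pass without any pp65 response to TB40-BAC4, our first attempts will be extended continuous co-culture, effectors of higher avidity and an altered dose, each varied separately.
6. Decision. We will fix the potency endpoint, and begin comparing lines, only once a condition gives clear specific release against TB40-BAC4-infected epithelium.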